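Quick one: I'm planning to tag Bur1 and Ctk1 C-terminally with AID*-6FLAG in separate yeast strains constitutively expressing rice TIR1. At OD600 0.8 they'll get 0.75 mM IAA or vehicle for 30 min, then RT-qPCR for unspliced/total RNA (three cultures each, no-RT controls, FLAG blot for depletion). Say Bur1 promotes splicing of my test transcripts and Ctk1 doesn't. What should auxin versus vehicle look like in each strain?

Let's follow a cell. Before treatment it already contains TIR1, so some tagged kinase may be degraded early. To erase our contrast, that leak would have to remove most of the activity. Bur1 is essential and Ctk1 loss slows growth, so normal growth and a good starting FLAG band would make this unlikely.

Now we add IAA. It enters within minutes, and most kinase should disappear in roughly 15–30 minutes. Pre-mRNA normally lasts only a minute or so, so slower splicing shows quickly, while older mature RNA still dominates our denominator.

Could the cell also turn down transcription? Kinase loss, or IAA dampening TORC1, could shrink the precursor pool, particularly for ribosomal protein genes. However, hiding a twofold splicing delay would take roughly a halving of transcription. A smaller shift is likelier in well-fed cells after this brief exposure, and we can look for it by comparing total transcript with a stable reference such as SCR1.

So we expect auxin to raise unspliced/total above vehicle in the Bur1 strain, with most RNA still spliced, and to leave it about unchanged in the Ctk1 strain. Both FLAG bands should fall sharply, which makes the flat Ctk1 result meaningful.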